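Methods that share a weakness tend to make the same mistake. Ask whether a yeast responds to a neighbour's toxin, and three standard tests may say no: the lawn doesn't clear, take up dye or lose viability. Meanwhile its cells change shape, which tests of growth and death cannot see.

Or shine near-infrared light into a cyclist's thigh and collect it at two distances. The oxygen estimates match, yet both can understate the change in muscle, probably because each includes the fat above it. The mechanisms differ, but in neither case does agreement protect you.

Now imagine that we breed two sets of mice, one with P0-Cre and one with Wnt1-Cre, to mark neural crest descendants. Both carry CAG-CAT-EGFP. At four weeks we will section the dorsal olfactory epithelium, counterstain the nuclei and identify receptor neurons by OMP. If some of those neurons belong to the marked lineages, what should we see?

Notice that both sets speak through one transgene, just as the yeast tests all speak through harm and both light paths through fat. You may well see green supporting and basal cells, twice over, and no green neurons. You couldn't deduce which class would vanish. It is simply known that this reporter can miss them, while P0-Cre with ROSA26-lacZ labels some.

Laboratories have had mixed results, so run both reporters yourself. Believe a blank neuron only after showing that your reporter recombines when your Cre acts and, with germline Cre, labels nearly all receptor neurons at four weeks.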